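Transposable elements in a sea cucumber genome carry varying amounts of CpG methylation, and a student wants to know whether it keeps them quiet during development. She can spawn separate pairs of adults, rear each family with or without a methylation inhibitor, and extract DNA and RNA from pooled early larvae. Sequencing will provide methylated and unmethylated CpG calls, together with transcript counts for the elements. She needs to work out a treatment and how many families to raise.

Begin with how the loss arises. Replication creates unmethylated strands, which DNMT1 normally methylates. Cytidine analogs enter DNA and trap the enzyme, but can also halt development. The usable loss is whatever occurs before toxicity intervenes. That ceiling varies unpredictably among species and may be a few percent, so demanding a halving from a mammalian favorite can select a lethal treatment.

It follows that the first step is a parallel screen with matched solvent controls. Include zebularine at 10, 25, 50 and 100 µM and the non-nucleoside GSK-3484862 at roughly 5 µM. The latter strips most methylation from Nematostella embryos without apparent damage, but sea cucumbers require their own test.

Next, locate the ceiling by scoring first cleavage, gastrulation, survival, size, gut and ciliary band. Separate arrested or disorganized animals from immature but patterned ones.

Because damage can occur without demethylation, assay at least three independent families by shallow enzymatic methyl sequencing with conversion controls. With M methylated and U unmethylated CpG calls, the level is M/(M + U). For control level C and treated level T, report absolute loss C − T and relative loss (C − T)/C.

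Now let absolute losses have mean d and standard deviation s. Averaging n families leaves uncertainty s/√n. A two-sided 5% test has 80% power when d√n/s is about 1.96 + 0.84. Squaring, and adding two because s is estimated, gives n ≈ 8(s/d)² + 2. Thus d = 2s requires about four families, whereas d = s/2 requires 34.

Since replication can resolve a modest loss, adopt the lowest reproducibly effective dose that preserves gastrulation and body plan. Since analog losses are scattered, verify them genome-wide in the main experiment, even if no individual region is significant.

Lastly, direct release from silencing requires prior methylation, so check responding elements and genes in controls. Analyze intergenic copies separately, because copies within genes may reflect host transcription. Toxicity remains an alternative explanation until independent evidence, such as genetic disruption, agrees.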